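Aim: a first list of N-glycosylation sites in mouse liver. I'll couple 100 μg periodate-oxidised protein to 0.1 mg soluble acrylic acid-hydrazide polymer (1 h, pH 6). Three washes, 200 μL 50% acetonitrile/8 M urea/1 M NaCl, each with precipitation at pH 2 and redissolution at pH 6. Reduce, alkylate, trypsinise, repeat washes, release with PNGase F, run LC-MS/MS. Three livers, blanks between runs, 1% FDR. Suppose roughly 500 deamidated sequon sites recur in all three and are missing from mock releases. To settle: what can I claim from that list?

The obvious reading is that these are about 500 sites carrying N-glycans in mouse liver. They were recovered by glycan capture, show the expected deamidation within a sequon, and appear only with PNGase F.

Could abundant non-glycosylated proteins or peptides stick to the polymer, or precipitate with it, and spoil this? Some carryover is likely, but urea, salt and acetonitrile disrupt most noncovalent binding, and redissolving the polymer frees trapped material in each wash, both before and after digestion. Whatever remains competes for ionisation and sequencing time, which would hide weak glycopeptides and shorten the list. To create a false site, a contaminant would need a deamidated sequon in all three livers yet be missing from the mocks, which share the same carryover and spontaneous deamidation. That is unlikely to explain more than a stray entry.

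The obvious reading holds. I can report roughly 500 reproducible, PNGase F-sensitive N-glycosylation sites, identified at 1% FDR, as a first, non-exhaustive catalogue for mouse liver.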